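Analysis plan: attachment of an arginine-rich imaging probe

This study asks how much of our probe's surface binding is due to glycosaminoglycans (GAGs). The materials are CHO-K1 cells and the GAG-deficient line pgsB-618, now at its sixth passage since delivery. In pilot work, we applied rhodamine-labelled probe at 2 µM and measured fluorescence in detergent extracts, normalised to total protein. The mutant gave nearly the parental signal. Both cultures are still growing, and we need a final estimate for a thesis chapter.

The deciding measurement will be the proportion of mutant cells carrying heparan sulfate (HS) on the day of binding. Six passages offer no assurance, because HS-positive cells can arrive in the vial and fill the flask within weeks. With a parent-like fraction f, extracts show only (1 − f) times the real difference, so f = 0.8 would make it look five times smaller. The prevalence and origin of such mixtures are uncertain, and we will measure f directly.

Both lines will recover from trypsin for about an hour in medium before labelling with anti-HS antibody 10E4. We will gate out dead cells with a viability dye, set the threshold using secondary antibody alone, and examine the full flow cytometry histograms for a positive peak or shoulder in the mutant.

Finding one will trigger subcloning at 0.5–1 cell per well. About twenty clones, each seen by microscopy to be a single colony, will be stained. One negative clone and one positive sibling will become the test pair. We will freeze them at the first opportunity and repeat the stain at each binding session.

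Probe will then be applied on ice and measured by flow cytometry. Using median fluorescence throughout, the primary outcome will be:

GAG-dependent binding = (positive clone with probe − positive clone unstained) − (negative clone with probe − negative clone unstained).

As a secondary test, heparin will be added with the probe, beginning at 0.03–3 µg per 100,000 cells, with hyaluronan as the unsulfated comparison. Blocking by heparin alone will favour sulfated GAG recognition, although weak binding may escape this test.

We expect this cationic probe to retain some signal on negative cells. The chapter will call that HS-independent, leaving open other GAGs, sialylated glycans and sulfated lipids. Matching signals will count as HS independence under these conditions only after we verify uniformly negative mutant cells and positive comparison cells and exclude assay background. The pilot remains inconclusive.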